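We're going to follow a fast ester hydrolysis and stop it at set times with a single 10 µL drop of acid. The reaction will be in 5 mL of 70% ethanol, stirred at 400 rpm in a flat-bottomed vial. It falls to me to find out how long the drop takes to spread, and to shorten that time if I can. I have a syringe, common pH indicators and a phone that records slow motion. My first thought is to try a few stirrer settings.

A speed series alone would miss how far the drop falls. With this volume and solvent in a round-bottom flask at 400–800 rpm, a 3.5 cm fall speeds mixing around five- to eightfold over surface addition, while going from 400 to 800 rpm gives around three- to fivefold. The two settings interact, and at 200 rpm that fall brings no benefit. The gain isn't established for a flat-bottomed vial, so I'll measure it in ours.

1. I'll put 5 mL of 70% ethanol containing methyl red and thymol blue in the vial, with our usual bar, and acidify it with 2.5 µL of 0.5 M HCl.
2. I'll clamp the syringe and measure the tip's height from the liquid surface. The needle and delivery rate will stay the same throughout.
3. I'll stir at 400 rpm for at least ten revolutions and start filming at 240 frames per second.
4. I'll add 10.5 µL of 0.15 M NaOH and record until the change from red to yellow is complete.
5. For each frame, I'll calculate the standard deviation of normalised green intensity within one fixed region of the image. Its average over the last ten frames is the fully mixed value.
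6. I'll count frames from the drop's entry until the standard deviation has completed 95% of its approach to that value. Dividing by 240 gives the mixing time in seconds.
7. Using fresh solution each time, I'll do four additions at 0 cm and four at 3.5 cm, so that I can compare the difference with the scatter.

If the higher position is faster by more than the scatter, I'll use it for the quench. If it isn't, I'll run both heights again at 800 rpm. Should height still fail to help, I'll get the improvement from stirring. Whichever pair I choose, I'll mark the clamp position and use that height and speed for every time point.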